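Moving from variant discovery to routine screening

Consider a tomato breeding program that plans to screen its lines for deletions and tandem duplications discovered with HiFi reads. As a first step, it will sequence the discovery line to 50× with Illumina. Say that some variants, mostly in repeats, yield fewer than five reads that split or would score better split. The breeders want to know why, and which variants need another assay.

Split-read evidence arises when a fragment covers a junction, the instrument reads it accurately enough, and the resulting sequence fits the reference poorly in one piece. A low count can reflect a failure at any of these stages, so it does not prove that the repeat copies are identical.

In human Illumina data, about three quarters of unsupported tandem duplications have recognizable junctions, most with very few correct reads across them. Whether tomato behaves similarly is not established, which is a reason to measure before discarding markers.

First, select a few dozen unsupported variants and some supported ones, all at least 50 bp long and more than 4 kb from their neighbors. Analyze deletions and duplications separately.

Second, reconstruct each allele. Group HiFi reads by their summed insertion and deletion lengths, counting events of 10 bp or more. Run SPOA on the group closest to the variant's size, with 2 kb on either side. Keep a consensus only if it contains a single structural variant of at least 50 bp, within 100 bp of the expected size. At least three reads must span it with under 0.1% error and no indel over 10 bp, and one haplotype must give no variant calls against it. This care matters because a wrong consensus base makes correct reads look faulty.

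Third, align every read-length window crossing a breakpoint to the reference, both with and without the variant. Divide the number scoring better with the variant by the total to obtain expected support.

Fourth, map the real short reads to the allele with BWA-MEM. Count those crossing a breakpoint with no mismatch or indel, using the supported tomato variants as the baseline. Ordinary depth is no substitute, as it includes noisy reads and reads that miss the junction.

Finally, act on the two results. With expected support of 0.5 or more but few clean reads, recheck the consensus and then look for noisy, absent or mismapped reads. With both high, review aligner and caller thresholds. With expected support below 0.3, screen that variant using longer reads.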